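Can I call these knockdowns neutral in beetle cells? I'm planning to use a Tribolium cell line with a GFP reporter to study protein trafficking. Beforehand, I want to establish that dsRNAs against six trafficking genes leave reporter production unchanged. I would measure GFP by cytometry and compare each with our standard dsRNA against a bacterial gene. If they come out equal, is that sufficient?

Only if you know where your standard sits. In cultured Drosophila cells, at roughly 100 nM with inducible EGFP scored as percent positive, a supposedly inert dsRNA can lower the readout. Anything equal to it is then reduced as well. Whether beetle cells behave this way is an open question, so check yours.

Run four conditions together: no treatment, buffer, your standard, and an unrelated dsRNA made the same way with no predicted 19-nucleotide matches to Tribolium transcripts. Keep your working dose and expression conditions. Read both the positive fraction and cell brightness on three independent occasions.

When neither dsRNA departs meaningfully from untreated cells, your comparison stands. When both fall similarly, stay with a dose-matched reference and try a smaller dose, looking at handling if buffer also lowers GFP. When only your standard falls, retire it. People do use this fix, although without comparative evidence that it cures the bias. Take the dsRNA that passed as your reference and repeat the GFP and trafficking measurements for the knockdowns you kept.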